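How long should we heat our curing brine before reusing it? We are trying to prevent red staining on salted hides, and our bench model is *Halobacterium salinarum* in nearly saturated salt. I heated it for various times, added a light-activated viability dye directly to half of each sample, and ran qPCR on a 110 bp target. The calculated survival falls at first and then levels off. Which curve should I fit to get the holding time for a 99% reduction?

Dead *Halobacterium* cells in brine keep much of their qPCR signal after treatment with propidium monoazide (PMA), the usual viability dye. Salt weakens its action, the S-layer seems to restrict entry, and short targets often escape modification. Your plateau could therefore be background, and fitting it could greatly exaggerate the holding time.

Repeat the series with both EDTA spheroplasting and a roughly 580 bp amplicon. Either alone leaves background above your 1% goal, whereas together they should bring it below 0.1%.

Move pelleted cells into 2 M NaCl, 25 mM KCl and 15% sucrose, since plain dilution risks bursting survivors. Add EDTA to 5 mM and wait 10 minutes. Incubate paired portions with and without 50 µM PMA for 10 minutes in darkness, illuminate on ice at 470 nm for 40 minutes, then lyse and amplify.

Fit your curve to 2^−(sample shift − live shift), where each shift is the Ct increase caused by PMA. Confirm the chosen time by plating, because this approach rests on one strain and measures only membrane integrity.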